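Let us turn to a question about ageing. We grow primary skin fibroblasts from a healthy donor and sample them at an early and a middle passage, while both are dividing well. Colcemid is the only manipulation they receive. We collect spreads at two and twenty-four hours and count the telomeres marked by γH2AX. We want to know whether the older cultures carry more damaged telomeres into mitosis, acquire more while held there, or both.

Compare the two-hour counts for damage carried in, and compare the twenty-four-hour minus two-hour differences for damage gained in mitosis. Do this replicate by replicate. Telomeres ordinarily withstand around four hours of arrest, so our first harvest comes before mitotic deprotection begins.

Had we swapped in a mutant TRF2, that grace period might have shrunk, and we would need untreated interphase nuclei to interpret the early foci. But these cells make only the donor's own normal shelterin. We can therefore take the customary subtraction at face value.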